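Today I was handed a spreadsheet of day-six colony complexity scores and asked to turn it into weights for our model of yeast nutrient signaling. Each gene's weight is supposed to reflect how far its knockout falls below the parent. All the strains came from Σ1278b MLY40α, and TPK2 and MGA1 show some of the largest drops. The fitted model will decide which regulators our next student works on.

I cannot use those drops as single-gene weights yet. MLY40α carries the RIM15 stop allele 1216G>T, so each knockout row describes a double mutant. The allele costs the parent very little complexity, yet it greatly magnifies the small effects of deleting TPK2 or MGA1. Normalizing to the parent would assign that whole interaction to the deleted gene and could misdirect the student's project. Known roles in filamentous growth would not justify the weights either.

First I will have RIM15 sequenced in our stocks and request fresh deletions in verified MLY41a. Those strains and their parent should be grown together on yeast extract and peptone agar with 0.5% glucose and scored blind on day six. These differences will supply the single-gene weights.

Interaction terms need wild-type, single-mutant and double-mutant segregants from crosses to a differently marked rim15Δ. Mating type gets its own term, because MATα independently lowers complexity a little. Since the scores are ordinal, all weights will be approximate. I will not apply a blanket correction to the other rows, as RIM15 need not affect every deletion alike.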